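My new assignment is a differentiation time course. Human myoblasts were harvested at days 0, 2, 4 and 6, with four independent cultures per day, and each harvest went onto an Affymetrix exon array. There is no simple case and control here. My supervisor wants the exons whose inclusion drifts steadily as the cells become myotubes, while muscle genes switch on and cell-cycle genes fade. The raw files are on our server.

Each exon's signal follows its transcript's abundance as well as its own inclusion, and software pools probes across exons to estimate that abundance. My splicing measure will thus be the exon's log2 slope over time minus the gene's slope.

Those slopes must respond equally to expression. If I paired PLIER exons with IterPLIER genes, the gene slopes would tend to be steeper. Muscle genes would seem to shed exons progressively, and cell-cycle genes would seem to gain them. It would look deceptively like a developmental program.

So I'll use RMA for core probesets and again for core meta-probesets, across all sixteen arrays, keeping its log2 values as they are. I'll count an exon as detected on a day if DABG gives p < 0.05 in at least two cultures. I want uniquely hybridizing exons detected on some day, in genes with at least half their exons detected every day. Then I'll regress exon minus gene signal on time.

Plotting these slopes against gene slopes should reveal essentially no correlation. Individual candidates will still need RT-PCR.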